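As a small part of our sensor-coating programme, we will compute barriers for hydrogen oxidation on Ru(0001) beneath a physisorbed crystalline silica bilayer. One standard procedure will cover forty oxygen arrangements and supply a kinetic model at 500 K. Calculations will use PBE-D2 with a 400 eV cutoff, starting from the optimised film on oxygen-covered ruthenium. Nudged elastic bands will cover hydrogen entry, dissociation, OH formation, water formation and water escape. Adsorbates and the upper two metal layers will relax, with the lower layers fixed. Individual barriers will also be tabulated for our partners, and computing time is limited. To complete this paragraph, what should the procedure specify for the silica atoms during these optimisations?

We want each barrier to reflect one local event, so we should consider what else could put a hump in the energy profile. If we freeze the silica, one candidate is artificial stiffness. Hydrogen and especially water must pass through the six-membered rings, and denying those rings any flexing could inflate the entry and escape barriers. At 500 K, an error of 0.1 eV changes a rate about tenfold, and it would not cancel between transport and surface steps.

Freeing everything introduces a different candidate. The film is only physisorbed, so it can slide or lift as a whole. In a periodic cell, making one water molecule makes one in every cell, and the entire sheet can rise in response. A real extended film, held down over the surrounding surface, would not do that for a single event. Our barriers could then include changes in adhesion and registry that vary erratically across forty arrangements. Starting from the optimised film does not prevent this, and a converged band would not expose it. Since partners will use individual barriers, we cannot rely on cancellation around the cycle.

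If we held the film in place, though, would we know where to hold it? Its starting position suits the oxygen-covered surface, and a weakly bound sheet may really shift as that oxygen is consumed. A transition state beneath a ring opening has more room than one beneath the framework, so fixing the registry could create a hump of its own. Fixing the height could likewise squeeze the adsorbates, so we should leave that free and accept some finite-cell error in lifting.

Sideways, we have two defensible limits and no measurement to choose between them. Whether they differ enough to justify the computing time is beyond pencil-and-paper argument. We have some evidence from computational experiments, though not much, that a water step can move by many tenths of an electronvolt while other steps barely change. Paired bands for water formation would show this first.

We should compute each pathway twice, with the silica fully relaxed and with all its x and y coordinates fixed at their starting values while z relaxes. Both sets go separately into the kinetic model and the partners' table, because a single value risks hiding a large registry dependence.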